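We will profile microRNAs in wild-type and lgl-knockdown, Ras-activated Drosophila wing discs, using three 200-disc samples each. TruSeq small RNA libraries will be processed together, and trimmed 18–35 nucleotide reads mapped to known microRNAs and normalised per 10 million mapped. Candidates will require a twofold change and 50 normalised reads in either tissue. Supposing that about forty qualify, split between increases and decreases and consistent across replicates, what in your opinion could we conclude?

One concern particular to Drosophila is the abundant 30-nucleotide 2S rRNA, which falls within the chosen size window and can consume most of a library unless blocked or depleted. It will not map to microRNAs, so its main effect is lost depth. With one million microRNA-mapped reads, the threshold of 50 per 10 million represents only five actual reads. This could weaken the faintest candidates, making raw counts worth checking, but it would hardly generate forty consistent differences.

Normalisation also makes the measurements relative. A large change in a dominant microRNA such as bantam could shift all the others in the opposite direction. To create a twofold change unaided, it would have to double or halve the total pool. Changes in both directions argue against this being the whole explanation, especially if the median microRNA stays near a ratio of one.

Finally, these tumours delay pupariation, differentiate poorly and attract haemocytes. Some differences will probably reflect tissue age or composition. That limits claims about direct regulation, although the differences would still be real features of the tumorous discs.

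The reasonable conclusion is that lgl-knockdown, Ras-activated discs have a reproducibly altered microRNA profile, with about forty candidates relatively enriched or depleted. The comparison cannot assign these changes to Ras, lgl loss or their cooperation, or show that they drive growth. Single-perturbation discs would address their origin, while sponging the increased microRNAs and restoring the decreased ones would test their function.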